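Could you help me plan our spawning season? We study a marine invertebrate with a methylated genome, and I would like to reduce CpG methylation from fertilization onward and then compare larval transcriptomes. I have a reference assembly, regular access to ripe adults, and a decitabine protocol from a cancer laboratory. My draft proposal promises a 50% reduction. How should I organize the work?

Drop the 50% promise and leave the drug undecided. Decitabine can prevent the very first division, as it does in Owenia, where 5-azacytidine harms embryos without measurably demethylating them and zebularine achieves only a slight reduction. All three poison Nematostella embryos, in which GSK-3484862 demethylates strongly and is well tolerated. These differences are unexplained, so test your own species and stage.

1. Split at least three independent crosses among matched solvent controls and several inhibitors. Include roughly 5 µM GSK-3484862 and 10, 25, 50 and 100 µM zebularine.
2. Record cleavage, gastrulation, survival, size and organ formation.
3. Measure the methylated fraction of CpG calls by shallow enzymatic methyl sequencing with conversion controls. Report absolute and relative loss.
4. Take the lowest dose giving repeatable loss with gastrulation and body plan intact. Underdeveloped larvae are acceptable.
5. Budget approximately 8(s/d)² + 2 crosses for 80% power, with d the observed loss and s the standard deviation of paired differences.
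6. Confirm global loss in the final samples, and seek genetic evidence before attributing expression changes to it.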